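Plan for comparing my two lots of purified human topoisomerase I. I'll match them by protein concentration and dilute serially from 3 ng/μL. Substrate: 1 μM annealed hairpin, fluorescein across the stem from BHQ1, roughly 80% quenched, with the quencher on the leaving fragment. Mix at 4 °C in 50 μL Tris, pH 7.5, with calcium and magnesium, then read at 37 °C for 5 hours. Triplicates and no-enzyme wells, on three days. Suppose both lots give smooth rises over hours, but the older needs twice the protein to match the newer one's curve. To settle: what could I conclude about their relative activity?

Your reader responds to anything that relieves quenching, so consider what you would see if topoisomerase never cut. Binding could distort the stem or change the fluorescein's surroundings. However, 3 ng/μL is only about 33 nM enzyme against 1 μM hairpin, so roughly 3% of the substrate could be bound at once. More tellingly, binding should settle within seconds to minutes, giving an early offset. It is a poor explanation for a rise lasting hours, which fits cleavage and loss of the quencher fragment. Warming from 4 °C also changes fluorescence, but your no-enzyme wells capture that.

A contaminating nuclease could give a slow rise, since calcium and magnesium support it and the blanks would miss it. To produce your result, though, it would have to supply much of the signal in purified preparations, on a substrate built for topoisomerase cleavage. That is the less likely reading. If you want a quick check, replace the metals with EDTA in a few wells: topoisomerase I still works, albeit more slowly, whereas most nucleases stop.

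You could conclude that the older lot has about half the cleavage activity per unit protein of the newer one under these conditions, provided the twofold shift holds across the blank-subtracted dilutions. Matching whole curves makes that comparison valid without knowing how many times each enzyme turns over. Use twice as much of the older lot for equivalent activity in this assay. The result would not distinguish fewer active molecules from slower ones, or show that storage caused the difference.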